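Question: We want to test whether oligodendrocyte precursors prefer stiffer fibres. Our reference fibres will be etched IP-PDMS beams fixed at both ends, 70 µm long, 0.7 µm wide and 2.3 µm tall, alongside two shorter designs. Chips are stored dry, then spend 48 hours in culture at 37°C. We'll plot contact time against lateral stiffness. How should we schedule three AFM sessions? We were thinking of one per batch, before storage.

Best answer: All three sessions would describe your fibres in a state that the cells never meet. Replication can't expose an error common to every replicate, and thin, end-anchored structures invite one, since any tension locked into them may shift when their surroundings do.

Whether or not that is the mechanism, your reference beams become roughly six times softer just by going into liquid. You would place any preference at much too high a stiffness. The shorter designs may change by other factors, distorting the shape of the plot as well. Calculating the axis won't rescue it, as the wet reference design is three to eight times stiffer than predictions that ignore prestress.

Spend your sessions on submerged beams. Warming and two days in medium add little to the initial drop for the reference design, so a dense time course is a low priority. Use the first session for all three designs from each batch, pushing sideways at midspan in liquid. Use the second after an hour in 37°C medium, and the third on the same beams at 48 hours, which also tests whether the shorter ones are stable. Plot each design at its own wet stiffness, without theoretical rescaling.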